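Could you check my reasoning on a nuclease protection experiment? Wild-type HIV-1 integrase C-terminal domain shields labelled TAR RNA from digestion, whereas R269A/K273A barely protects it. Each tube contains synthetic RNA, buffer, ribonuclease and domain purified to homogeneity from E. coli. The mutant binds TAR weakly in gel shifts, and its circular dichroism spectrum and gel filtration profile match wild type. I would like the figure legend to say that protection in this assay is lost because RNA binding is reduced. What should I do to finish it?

Your interpretation is sound. This mutant causes trouble when a phenotype in cells or virions is attributed to RNA, because the same residues also bind the host protein INI1/SMARCB1 and both interactions are weakened. Your tubes contain only defined components, and E. coli makes no INI1. Loss of that interaction cannot explain your gel, so you need no INI1 assay for this figure.

Finish it in the ordinary way.

1. Titrate both proteins over matched concentrations, holding RNA, salt, nuclease and digestion time constant.

2. Include undigested RNA and RNA digested without the domain. Also incubate each protein with RNA but no added enzyme, to reveal any contaminating nuclease.

3. From the intact band, calculate protection as (sample − digested control)/(undigested control − digested control).

4. Repeat with independent preparations, and compare protection with the fraction bound in gel shifts using the same binding buffer.

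If protection follows occupancy and neither preparation degrades RNA by itself, keep the legend as you have proposed it.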